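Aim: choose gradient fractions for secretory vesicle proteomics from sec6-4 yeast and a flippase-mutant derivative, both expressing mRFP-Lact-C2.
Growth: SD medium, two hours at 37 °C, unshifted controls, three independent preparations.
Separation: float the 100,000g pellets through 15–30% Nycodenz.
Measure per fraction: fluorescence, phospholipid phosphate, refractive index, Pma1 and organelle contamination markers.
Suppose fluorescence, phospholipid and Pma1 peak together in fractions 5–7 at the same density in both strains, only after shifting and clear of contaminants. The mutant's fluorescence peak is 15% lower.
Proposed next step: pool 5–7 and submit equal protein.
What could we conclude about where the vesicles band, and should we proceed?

Lact-C2 reports phosphatidylserine exposed on the cytosolic face of a membrane, so a unit of fluorescence need not represent the same quantity of vesicles in both strains. A flippase mutation could change how much of that lipid faces outward, and probe expression or retention during flotation might differ too. If fluorescence were the only guide, I would worry that poorly labelled mutant vesicles were banding somewhere unseen.

It is not the only guide, though. Phospholipid phosphate measures membrane regardless of which leaflet a lipid occupies, and Pma1 follows secretory cargo independently of the probe. Both were measured across the gradient and peak with the fluorescence, so a major displaced population should have shown itself. Fraction numbers can correspond to different densities in different tubes, but the refractive indices establish that these match.

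Could the peak be some other membrane? Pma1 also resides in the plasma membrane, which binds Lact-C2 well. Yet plasma membrane fragments should appear in unshifted cells too, whereas this peak emerges only when the sec6-4 block is imposed, and it is clear of the contamination markers. Accumulated secretory vesicles are much the best explanation. Yeast does make more than one class of these, so the conclusion applies to the Pma1-bearing population recovered here, which is the same population in each strain.

The 15% deficit could reflect fewer vesicles, less probe bound per vesicle or ordinary variation among preparations. By itself it does not demonstrate altered lipid asymmetry. None of those explanations changes which fractions to collect, however, and submitting equal protein compensates for a modest difference in yield, giving a comparison of relative composition. Resolving the deficit first would delay the proteomics without altering the samples.

We could conclude that Pma1-bearing secretory vesicles band in fractions 5–7, at the same density in both strains within the gradient's resolution. Pool those fractions for each preparation and submit equal protein.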